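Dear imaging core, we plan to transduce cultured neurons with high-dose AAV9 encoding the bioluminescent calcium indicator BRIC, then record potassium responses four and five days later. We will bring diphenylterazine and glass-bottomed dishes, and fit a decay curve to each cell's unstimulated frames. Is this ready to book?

Substrate depletion is the usual concern, but your baseline fit covers it for short recordings.

I also paused over the heavy expression, since materials that come out of solution can do less as you add more. Some plant extracts damage cells less at high doses, possibly because their harmful ingredients precipitate. Among calcium indicators, Orange CaMBI 110 can aggregate extensively by day 5, leaving punctate, unresponsive cells with little bioluminescence.

That failure requires a sensor that aggregates, and BRIC stays diffuse under comparable conditions. It also carries one monomeric fluorescent protein, so it lacks the two dimer-forming copies suspected of cross-linking CaMBI. The day 4 deadline for that sensor doesn't carry over to yours. Book both sessions, keep your planned dose, and depolarize with about 30 mM potassium as usual.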